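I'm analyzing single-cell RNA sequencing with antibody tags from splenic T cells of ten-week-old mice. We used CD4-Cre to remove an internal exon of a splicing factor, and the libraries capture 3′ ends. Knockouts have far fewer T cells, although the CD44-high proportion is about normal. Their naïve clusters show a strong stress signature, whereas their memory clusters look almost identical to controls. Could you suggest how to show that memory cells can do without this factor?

Those memory cells may look normal because they still have the gene. When mutants fail, rare cells that missed deletion can multiply and become CD44-high. That can happen in both lineages by ten weeks, with no change in CD44-high frequency. Your 3′ reads probably cannot distinguish intact from exon-deleted transcripts, and a zero count may just be dropout.

Sort naïve, CD62L−CD44+, and CD62L+CD44+ fractions from CD4 and CD8 cells at this age, adding older mice if available. Test their DNA for floxed and deleted alleles. Deletion in the naïve fraction cannot vouch for the others.

Where both products appear, measure the exon by qPCR against an unaffected locus and Cre-negative floxed cells. With r = 2^(−ΔΔCt) and two floxed alleles, the fraction of cells keeping a copy lies between r and min(2r, 1). Remove that share from your mutant counts.

If the memory fractions are undeleted, report mutant loss with compensatory outgrowth, and study the defect in young, verified naïve cells. Only confirmed deletion in the memory fractions would support your idea that they tolerate losing the factor.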